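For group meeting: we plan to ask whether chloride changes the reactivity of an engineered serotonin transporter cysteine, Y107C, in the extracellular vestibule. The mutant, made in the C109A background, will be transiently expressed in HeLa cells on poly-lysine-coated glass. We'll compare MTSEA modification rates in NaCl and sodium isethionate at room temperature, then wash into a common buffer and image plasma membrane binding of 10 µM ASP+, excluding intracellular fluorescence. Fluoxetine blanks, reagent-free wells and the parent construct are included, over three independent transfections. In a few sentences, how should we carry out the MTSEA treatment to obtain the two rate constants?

Our choice is between varying exposure time and varying MTSEA concentration. With excess reagent, modification depends on their product, so either gives a second-order constant. Since we have to wash and image afterwards, a fixed exposure across a concentration series is easier to time, and it accommodates a large difference between the salts.

What could make that misleading? MTSEA hydrolyses over minutes to tens of minutes near neutral pH, and its amine's protonation also depends on pH. A long incubation would overstate the dose, and mismatched buffers could imitate a chloride effect. A short exposure at identical pH deals with both. Isethionate has no thiol to consume the reagent, and sodium stays constant.

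MTSEA also crosses membranes, so it could reach native cysteines on the cytoplasmic side. However, C109A removes the main reactive external one, intact cells scavenge much of what enters, and our parent construct will reveal any background loss over the same concentrations. We have no reason to change reagent.

Then there is whether ASP+ reports modification faithfully. Chloride could affect its binding, but every well is read in a common buffer after the covalent reaction has ended. At 10 µM, the specific surface signal should remain proportional to the number of competent transporters, whether or not they are saturated. Modified transporters may retain some binding, which a fitted plateau accommodates.

So we'll equilibrate cells in each salt at matched pH, then treat for a fixed five minutes with about eight MTSEA concentrations, roughly 1 µM to 2 mM, diluted from fresh cold aqueous stock immediately before addition. We'll stop by rapid washing, image, subtract the fluoxetine blanks and normalise to reagent-free wells from the same salt. Fitting the remaining signal to a plateau plus an exponential in concentration times time gives k, equivalent to ln 2 divided by the product of exposure time and half-maximal concentration. We can be fairly confident in comparing those constants, paired within each transfection.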